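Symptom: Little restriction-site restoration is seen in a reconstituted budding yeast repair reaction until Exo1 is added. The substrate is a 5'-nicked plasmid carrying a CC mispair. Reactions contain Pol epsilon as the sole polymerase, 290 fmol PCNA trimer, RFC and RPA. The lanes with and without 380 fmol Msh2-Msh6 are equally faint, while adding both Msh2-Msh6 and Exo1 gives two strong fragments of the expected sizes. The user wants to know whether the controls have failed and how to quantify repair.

Diagnosis: These controls are behaving normally.

A faint lane needs extra interpretation when the reaction contains abundant Pol delta. That enzyme can restore the site by displacing the nicked strand, leaving a slow, flap-bearing fragment. A slight excess of Msh2-Msh6 over PCNA nearly eliminates this product through its PCNA interaction, so the polymerase-only lane then overstates the background.

Here the only polymerase is Pol epsilon, which does not displace strands. There is no displacement product for Msh2-Msh6 to suppress, even though it exceeds PCNA. Both controls are faint because nothing has removed the mispaired stretch.

Action: Quantify in the usual way.

1. Calculate the cut fraction in each lane as the signal in the product bands divided by total DNA signal.
2. Subtract the faint no-nuclease background from the complete reaction. The two controls agree, so either gives the same answer.
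3. Include the routine Exo1 reaction lacking Msh2-Msh6 to establish how much repair depends on that complex.

There is no need to titrate PCNA to explain the faint lanes.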